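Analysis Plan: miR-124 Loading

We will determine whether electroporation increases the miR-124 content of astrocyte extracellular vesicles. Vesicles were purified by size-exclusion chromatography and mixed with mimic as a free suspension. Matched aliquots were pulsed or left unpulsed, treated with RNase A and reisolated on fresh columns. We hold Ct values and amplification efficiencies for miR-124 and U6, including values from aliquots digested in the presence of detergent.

When vesicles are pulsed on antibody-coated beads, mimic stuck to the beads can conceal loading, and poly(A) blocking is needed beforehand. Our vesicles never contact beads, so the standard comparison applies. Any repeats will also omit carrier, which can reduce measured loading in free vesicles.

We will report enrichment as E_miR-124^ΔCt_miR-124 divided by E_U6^ΔCt_U6, where E is the amplification factor per cycle and ΔCt is unpulsed minus pulsed. Enrichment above one will count as loading if detergent plus nuclease abolishes the gain, since pulsing can also produce resistant aggregates.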